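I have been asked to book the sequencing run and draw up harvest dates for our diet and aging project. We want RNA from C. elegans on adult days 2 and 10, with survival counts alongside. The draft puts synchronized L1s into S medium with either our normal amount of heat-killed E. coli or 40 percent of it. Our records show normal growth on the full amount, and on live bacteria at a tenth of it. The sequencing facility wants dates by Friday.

Every harvest date assumes that the low-food worms become adults, and I have no evidence that they will. Growth at full ration only tells me that the minimum is met. The live-food records don't help, because heating probably removes nutrients that larvae need. Live bacteria may tolerate dilution by a few dozen times, while merely halving killed food can cause dauer arrest. I could end up sequencing arrested larvae against adults and calling the difference slower aging. Picking out the few that matured would bias the samples too.

Our question concerns adults, so I will rear everyone on the proven ration, confirm adulthood, wash them, and then split them between 100 and 40 percent. Both harvests can be dated from that shared start. I will fix heating time, temperature, storage and worm density, and check each new batch.

If the team needs restriction from L1, the booking must wait for a weeklong pilot showing that nearly all larvae mature at 40 percent. The twofold figure is thinly supported, so our own food has to settle it.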